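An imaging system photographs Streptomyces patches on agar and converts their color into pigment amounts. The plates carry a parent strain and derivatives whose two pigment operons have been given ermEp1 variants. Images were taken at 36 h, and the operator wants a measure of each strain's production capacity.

Accumulated pigment equals average rate multiplied by time spent producing. If replacement promoters shift onset from 12 to 24 h, a 36 h image compares 24 productive hours with 12, halving apparent output at equal rates. It also misses any additional days of production.

Therefore, photograph triplicates every 12 h, more frequently around onset, for at least 96 h and until color plateaus within the camera's range. Compare those plateaus. This also tests the delay, which is unverified on agar. Measure strength separately with reporters, and operon balance with single replacements.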